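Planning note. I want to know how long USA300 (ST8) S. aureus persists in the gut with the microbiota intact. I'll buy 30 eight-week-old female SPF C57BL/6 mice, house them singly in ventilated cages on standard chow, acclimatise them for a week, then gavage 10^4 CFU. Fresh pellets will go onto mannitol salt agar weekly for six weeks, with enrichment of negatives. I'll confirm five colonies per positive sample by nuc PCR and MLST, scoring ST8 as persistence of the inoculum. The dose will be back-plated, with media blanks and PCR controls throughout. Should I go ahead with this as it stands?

A dose of 10^4 CFU is modest against an intact microbiota, and many mice may clear it quickly. That would still be an answer at this dose, and back-plating will tell me what they received. Coprophagy could prolong shedding, but single housing prevents exchange between animals, and some self-reinoculation is part of ordinary carriage in a mouse.

Mannitol salt agar will also grow mouse commensals such as Staphylococcus xylosus, which can form yellow colonies. The nuc PCR stops me from calling those S. aureus. What it cannot tell me is where a true S. aureus came from, and I have been assuming that the mice arrive without any.

SPF only means free of the organisms on the supplier's exclusion list, and S. aureus is often tolerated. Breeding colonies can carry it for generations, passing it from mother to pup, and some of those strains have human origins. MLST would distinguish most residents from my inoculum, but ST8 is a broad lineage containing much besides USA300. A resident ST8 would be scored as persistence, potentially across the whole shipment. A resident of another type could compete with USA300 or outnumber it so heavily that five picks miss it, giving apparent clearance. My blanks and PCR controls would look perfect either way, and I have no sample from before gavage.

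I don't know that these mice will be carriers, but the risk is real enough that I won't start as written. I'll order from a barrier that excludes S. aureus and verify that with enrichment cultures of each mouse's pellets on arrival and again before dosing, using only negative animals. I'll also score persistence by a PCR for the PVL genes and ACME arcA, after confirming that my stock has both, since that combination is much more specific to USA300 than its sequence type. With those two changes, I am confident that the colonies I count will descend from what I gave.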